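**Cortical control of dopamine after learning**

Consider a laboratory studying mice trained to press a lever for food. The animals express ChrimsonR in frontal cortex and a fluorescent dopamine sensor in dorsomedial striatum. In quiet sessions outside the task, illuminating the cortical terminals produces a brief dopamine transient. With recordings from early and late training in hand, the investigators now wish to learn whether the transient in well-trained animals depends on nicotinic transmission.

The antagonist should be infused at the recording site through an optofluid cannula, an implant that joins an optical fiber to a fluid channel. Animals carrying ordinary fibers need added infusion access, or a new group must be prepared.

The extra surgery is justified because systemic dosing can mislead. Intraperitoneal mecamylamine at 10 mg/kg strongly reduces visually evoked dopamine, yet it can spare an optogenetic response that local infusion would cut by more than half. A sensory control therefore cannot validate the injection. Intense artificial drive may overwhelm a partial block, but this idea is untested, and dimmer stimulation is no assured remedy. Larger doses are limited by peripheral effects.

On the recording day, dissolve mecamylamine in sterile saline at 2 µg/µL, filter it, and load a pump-mounted 10 µL gas-tight syringe. Acquire about 7.5 minutes of baseline with one stimulus every 30 seconds. Suitable initial stimuli are 10 ms pulses of 625 nm light at 5.5 mW, presented alone and in 20 Hz trains of three and ten. Infuse at 0.06 µL/min for about 10 minutes, delivering 1.2 µg, and repeat the recording. Each mouse also undergoes a matching saline session, ideally on a separate day in counterbalanced order, to measure rundown and fluid effects.

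Take the peak within two seconds of each stimulus. Any z-scoring must use a single mean and standard deviation across both recordings, since separate scaling can conceal a loss. For each pulse number, compare drug and saline within animals using:

Percent remaining = 100 × post-infusion peak / baseline peak.

Around 40% is a reasonable expectation, although support is narrow and trained animals or other regions may differ. The residue could arise from incomplete block, muscarinic signaling or cortical collaterals to the midbrain. Finally, concentrated mecamylamine can inhibit NMDA receptors, so test specificity by checking that evoked cholinergic signals withstand the infusion.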